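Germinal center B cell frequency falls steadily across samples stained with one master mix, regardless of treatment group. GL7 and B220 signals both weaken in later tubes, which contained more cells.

Most likely the antibody is becoming limiting in the tubes with more cells, so dimmer germinal center cells slip out of your gate. Count every sample and stain a fixed number, say 2 million in 100 µl, with antibodies titrated at that density. Scale up the volume and antibody together if you need more events.

Because cell number tracks tube order, deterioration while waiting or cytometer drift could also contribute. Rerun the first tube: if it is still bright, both are unlikely. Then stain one spleen at 1, 3 and 10 million cells to confirm. If order matters instead, keep tubes cold and dark, check for a partial clog and randomize acquisition.

Regating on Fas and CD38, if included, may salvage this run, but restain before comparing groups.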